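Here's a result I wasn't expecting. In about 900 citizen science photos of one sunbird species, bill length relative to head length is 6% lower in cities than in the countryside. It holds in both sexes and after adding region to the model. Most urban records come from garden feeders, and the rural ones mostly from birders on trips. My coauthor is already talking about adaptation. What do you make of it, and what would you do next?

My best bet is that the difference comes from how the birds were photographed. Habitat is almost completely confounded with photographic method, and a bias would appear in both sexes and survive adjustment for region just as adaptation would.

Pose is the main suspect. Birders tend to post clean profiles, whereas feeder photos catch heads at all angles. A bill turned 20 degrees looks about 6% shorter, while the rounded head changes much less. Feeder ports may also hide bill tips, and small or blurred phone images lose the fine tip. A real alternative is that feeders attract more young birds with shorter bills.

First, have someone score crops for head angle, tip visibility, sharpness and head size in pixels, with location and background hidden. Remeasure only sharp, fully visible profiles, and refit with photographer and site as random effects, since one garden may supply many pictures of one bird. A slight turn is hard to spot in a single still, so some shortening may survive this filter. To check, ask a few photographers in each habitat for bursts and see whether the most side-on frame gives a higher ratio than the posted one. Check adult-plumaged males separately to address age. Watch the effect size and its interval, because a smaller sample can lose significance without the effect changing.

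Then use the records that break the confounding, namely urban birds photographed by birders away from feeders, and rural birds at feeders. If short bills follow photo type within each habitat, suspect the method, although feeders could also attract different birds. If they follow cities within each photo type, the result becomes interesting. Photographing a museum specimen at known angles with a phone and a telephoto would show in an afternoon how much bias is plausible.

If the difference survives, or too few comparable photos remain, seek calliper measurements from ringers or museums. Analyse bill and head separately, since a larger head also lowers the ratio. I would tell your coauthor that even a confirmed difference could reflect wear, development or which birds settle in cities. Adaptation needs evidence of inheritance and selection.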